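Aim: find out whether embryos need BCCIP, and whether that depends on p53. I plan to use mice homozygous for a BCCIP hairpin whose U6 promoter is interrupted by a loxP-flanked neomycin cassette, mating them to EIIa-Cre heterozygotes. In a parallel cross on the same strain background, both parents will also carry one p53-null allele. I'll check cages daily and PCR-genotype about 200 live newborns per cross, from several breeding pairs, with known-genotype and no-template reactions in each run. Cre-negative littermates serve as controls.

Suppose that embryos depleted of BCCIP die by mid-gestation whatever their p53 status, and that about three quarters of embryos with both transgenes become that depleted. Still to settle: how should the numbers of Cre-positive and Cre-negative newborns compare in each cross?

Every embryo inherits the hairpin and half inherit Cre, which I'll supply through the fathers. Could Cre itself cause a shortage of carriers? It would have to kill or exclude most of them to mimic this effect, and EIIa-Cre is a routine deleter transmitted at roughly Mendelian frequency, so that is implausible.

For every 100 Cre-negative survivors, about 25 Cre-positive embryos will escape depletion and be born. Losing p53 rescues none, and any deaths from p53 loss alone affect both Cre classes equally. Both crosses should therefore give about one Cre-positive newborn for every four Cre-negative, or roughly 40 versus 160 out of 200.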